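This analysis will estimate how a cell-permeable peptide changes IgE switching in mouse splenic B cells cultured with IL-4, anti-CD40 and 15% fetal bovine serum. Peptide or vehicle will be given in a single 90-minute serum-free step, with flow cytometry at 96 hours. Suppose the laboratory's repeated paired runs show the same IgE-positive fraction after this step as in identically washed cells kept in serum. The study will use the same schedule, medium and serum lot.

The loading step will remain unsupplemented. Time out of serum needs attention in these cultures because two 6-hour withdrawals are enough to reduce IgE switching, through loss of the glucocorticoid activity in fetal bovine serum. IgG1 hardly changes and gives no warning. An IgE assay would therefore ordinarily include 2% B-27 in each serum-free period, or 100 ng/mL corticosterone or dexamethasone if protein had to be avoided.

Here, however, the exact step has been checked on IgE itself, against cells that had the same washes with serum. That is the comparison that would reveal a loss, and its repeated agreement supports this protocol as it stands.

The primary outcome will be the percentage of live B cells that are IgE-positive, with IgG1 as a secondary outcome. Cells from each mouse will be divided between peptide and vehicle, handled identically and returned to serum medium together. We will calculate the difference within each mouse and report the mean difference with its confidence interval, using the existing loading medium.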